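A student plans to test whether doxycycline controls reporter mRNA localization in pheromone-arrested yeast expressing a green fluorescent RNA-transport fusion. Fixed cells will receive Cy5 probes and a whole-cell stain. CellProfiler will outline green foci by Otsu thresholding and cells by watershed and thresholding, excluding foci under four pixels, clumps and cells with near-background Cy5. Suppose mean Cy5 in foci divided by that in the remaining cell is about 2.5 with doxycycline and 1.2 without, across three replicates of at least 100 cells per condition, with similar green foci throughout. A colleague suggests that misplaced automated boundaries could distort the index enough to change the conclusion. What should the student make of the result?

An index of 1 means that the reporter is no more concentrated in the green foci than elsewhere in the cell. A value of 1.2 therefore indicates little enrichment, while 2.5 indicates substantial enrichment.

Automated outlines are never exact, so the question is whether their errors could produce that gap. The foci are drawn from the green channel, independently of the Cy5 signal being measured, and they look similar in both conditions. The same thresholding should therefore make similar errors in both. A focus outline that is too large or slightly displaced mixes in ordinary cytoplasm and pulls a real enrichment towards 1, which would understate the effect.

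Cell outlines that include empty background would lower the denominator and inflate the index. To turn 1.2 into 2.5, however, roughly half of the measured cell area would have to be empty space, and only in the doxycycline samples. Both sets of cells are arrested, stained and outlined in the same way, so there is no reason to expect such a gross, one-sided failure. Excluding clumps, tiny foci and cells with almost no Cy5 also removes the cases most likely to give unstable ratios. The remaining random errors largely average out over at least 100 cells per condition in each replicate.

Boundary placement could shift the exact values a little, but it is not a plausible explanation for a twofold difference. The student should report the three replicate means for each condition, using the replicate as the unit of comparison, and conclude that doxycycline promotes localization of the reporter mRNA to the fusion's foci, with about 2.5-fold enrichment in its presence and little without it.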